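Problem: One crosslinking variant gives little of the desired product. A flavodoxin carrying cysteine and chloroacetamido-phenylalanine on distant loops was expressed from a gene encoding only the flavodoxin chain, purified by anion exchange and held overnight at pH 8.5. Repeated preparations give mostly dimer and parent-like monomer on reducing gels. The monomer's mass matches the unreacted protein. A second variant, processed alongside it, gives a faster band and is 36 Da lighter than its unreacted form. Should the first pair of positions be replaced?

Likely cause: The two residues are poorly placed to react with each other.

Dimers can give a false impression of a site when a protein bearing this electrophile has been His-tagged and purified on nickel. In that circumstance, the site deserves a tag-free retest. This flavodoxin has no tag and never touched nickel resin, so that explanation does not apply. It has also had a night at alkaline pH to close, and the second variant shows that the handling permits stapling.

Action: Accept the result and move the site. Chloroacetamide is already the electrophile to try when closure is incomplete, so there is little reason to switch to acrylamide or vinylsulfonamide first.

Return to the structure and choose a nearby pair whose side chains face each other without crowding the flavin. Prepare it by the same route, run it beside the parent, and look for increased mobility and the 36 Da loss. Meanwhile, advance the successful variant to measurements of melting temperature, flavin retention and electron transfer activity, because even a complete staple can impair function.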